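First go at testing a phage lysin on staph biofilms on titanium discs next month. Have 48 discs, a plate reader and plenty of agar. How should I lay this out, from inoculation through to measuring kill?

I would use 12 discs for a pilot and 12 for each of three independent runs, with CFU per disc as the main readout.

1. Clean and autoclave the discs, then place them in 24-well plates.
2. Add 1 mL of about 10^6 CFU/mL in TSB with 0.5% glucose, and incubate for 24 hours at 37 °C.
3. Rinse gently twice in PBS and move to fresh wells, leaving behind biofilm grown on the plastic.
4. Treat for two hours at 37 °C. Use triplicate discs for buffer alone and three lysin doses, starting with 1, 10 and 100 µg/mL.
5. Save the treatment liquid for counting, to distinguish detachment from killing. Stop residual lysin in all samples, for example with proteinase K, so killing does not continue during recovery.
6. Rinse each disc, transfer to 2 mL PBS, vortex for 30 seconds, bath sonicate for five minutes and vortex again.
7. Plate tenfold dilutions on TSA. Report log reduction and the detection limit, treating each run as one replicate.

In the pilot, aim for 10^6 to 10^8 CFU per control disc, include a sterile disc, and confirm that a small spiked inoculum survives in neutralized lysin.

Use the plate reader each day to check that the lysin drops the OD600 of a cell suspension. Find your dose range in 96-well biofilms first to save discs.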